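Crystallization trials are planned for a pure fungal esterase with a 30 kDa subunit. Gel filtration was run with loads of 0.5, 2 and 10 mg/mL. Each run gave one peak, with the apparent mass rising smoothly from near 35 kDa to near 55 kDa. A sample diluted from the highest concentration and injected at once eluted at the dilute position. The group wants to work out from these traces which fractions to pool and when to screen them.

The pooling rule follows from how often a molecule changes state on the column. If it rarely does so during a run, monomer and dimer travel separately and give two peaks. That is when a few days at 4 °C may enlarge a small dimer peak, and when separating just before setting trays matters, because only one fresh species may crystallize.

If a molecule switches many times, it travels at an averaged speed. Its elution volume is roughly V = (1 − f)V_M + fV_D, where f is the mass fraction of dimer and V_M and V_D are the elution volumes of the pure forms. Raising the concentration raises f, so a single peak moves earlier.

The esterase behaves in this second way, and its immediate response to dilution confirms that exchange is fast. Any fraction will promptly adopt the ratio set by its concentration and buffer. Waiting cannot build up more dimer, and cutting the peak in two cannot isolate it.

Pool the peak as usual, concentrate it, and set the standard screens, recording the protein concentration.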